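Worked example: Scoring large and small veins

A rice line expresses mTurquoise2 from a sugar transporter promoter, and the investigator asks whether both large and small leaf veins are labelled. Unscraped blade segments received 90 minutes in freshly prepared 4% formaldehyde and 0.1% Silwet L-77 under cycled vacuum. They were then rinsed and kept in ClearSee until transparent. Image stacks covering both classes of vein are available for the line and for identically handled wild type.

Check the fixation against the exact protein before interpreting any dark vein. Cleared rice blades can give false negatives when the two are mismatched, as when mClover3 is processed without both surface scraping and three hours of vacuum fixation. They are also unreliable for mNeonGreen, which overnight fixation fails to protect adequately. Here the reporter is mTurquoise2, for which 90 minutes under cycled vacuum is sufficient without scraping. The preparation therefore needs no alteration. Score each vein against the wild-type background and report the labelled fraction in each class.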